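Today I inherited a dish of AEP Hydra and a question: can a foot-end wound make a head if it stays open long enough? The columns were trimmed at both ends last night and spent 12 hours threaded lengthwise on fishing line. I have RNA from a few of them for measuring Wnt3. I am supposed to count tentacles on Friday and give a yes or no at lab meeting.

A quick "no" would ignore two reasons to expect failure here. Unlike Basel and 105, AEP forms no ectopic heads after transverse impalement, although all three induce Wnt genes, so my RNA cannot settle this. The regenerating oral end also suppresses aboral heads. I will repeat with Basel, removing head and foot, threading for 12 hours, and then cutting off the oral half. I will count ectopic tentacles four days after injury. AEP goes alongside, since its failure with lengthwise wounds is still only an extrapolation.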